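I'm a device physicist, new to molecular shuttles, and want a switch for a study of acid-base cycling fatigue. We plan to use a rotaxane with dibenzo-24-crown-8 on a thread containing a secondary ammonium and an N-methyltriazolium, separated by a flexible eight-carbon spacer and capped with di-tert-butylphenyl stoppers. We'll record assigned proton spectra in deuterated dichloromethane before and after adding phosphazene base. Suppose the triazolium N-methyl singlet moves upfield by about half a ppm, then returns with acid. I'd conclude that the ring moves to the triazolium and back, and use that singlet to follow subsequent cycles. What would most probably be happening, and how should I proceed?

Where does the ring start? Dibenzo-24-crown-8 binds secondary ammonium much more strongly than triazolium, so it begins there. Removing the proton leaves triazolium as the best site. Dichloromethane supports that binding, and the stoppers are too large for the ring to escape.

Would arrival move the methyl signal upfield? That is reasonable, because the crown's aromatic rings can shield it. Could the thread instead fold and bring the triazolium beside an unmoved ring? The spacer is flexible, but a neutral amine offers little to hold the ring in place. Could deprotonation alone cause the shift? Eight carbons is too far for an effect of that size through bonds. Changed ion pairing should also give a smaller methyl shift.

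Might the base take the wrong proton? A very strong phosphazene in excess could deprotonate the triazolium carbon, and acid would reverse that too. But the ammonium should react first. The assigned spectra also separate these cases. Shuttling should keep the triazolium ring proton, usually moving it downfield, while carbene formation would remove it.

What happens over many cycles? Each one adds phosphazenium salt, which may nudge peak positions but is unlikely to obscure half a ppm. The free amine can react with dichloromethane, though slowly at room temperature. Damaged or precipitated molecules would drop out of the two methyl signals. The survivors could then still switch perfectly, so peak position alone would understate fatigue.

Most probably the ring really does move to the triazolium and back, and I would use the singlet as planned. Dose base and acid close to stoichiometrically, and follow the singlet's area in each state against an inert internal standard.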